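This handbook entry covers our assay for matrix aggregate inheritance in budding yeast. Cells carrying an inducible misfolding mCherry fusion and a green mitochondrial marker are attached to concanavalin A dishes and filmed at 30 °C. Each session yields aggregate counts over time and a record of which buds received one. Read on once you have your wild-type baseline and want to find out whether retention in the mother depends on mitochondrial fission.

1. Reserve dnm1Δ for controlling morphology. Its nets concentrate aggregates and can mask or reverse a retention defect, even after volume normalization.
2. Compare wild type with dnm1Δ fzo1Δ, because it remains tubular without fission.
3. Include dnm1Δ mgm1Δ to probe residual clustering, because its matrix is thought to be discontinuous.
4. Knock out DNM1 first, because losing fusion first causes mitochondrial DNA loss.
5. Interpret slower clustering with increased bud inheritance as support for remodeling in general, because both doubles also lack fusion.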